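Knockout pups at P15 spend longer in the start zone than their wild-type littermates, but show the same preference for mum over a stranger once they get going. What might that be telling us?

Most likely the knockouts are slower to get started, while their recognition of and preference for mum are intact. I'd consider three explanations, in this order.

- They may have a mild motor or developmental delay. Eyes are just opening around P15, so a small lag matters. Look for lower weight, later eye opening and slower walking once under way.
- They may react more strongly to handling or novelty. Freezing followed by normal walking would fit, and an entirely clean floor may bring this out even with mum present. If yours is clean, see whether the delay shrinks with 30 cc of their own soiled bedding mixed into 100 cc of clean. Spread it over the whole floor, since a patch in the start zone could hold them there.
- They may be less aroused or cool faster. Check skin temperature and whether the delay grows with time away from the nest.

Rescore the videos for time to first movement, time to exit and moving speed. Then run a warm arena with no females present. If the delay persists, it's probably not social, whereas a delay seen only with the females makes social motivation or odour detection worth pursuing. Testing at P17 or P18 would show whether they catch up.

Calculate preference as a share of time spent with either female, ideally over a fixed window after leaving the start, so that late starters aren't penalised. Account for litter, and report how many of each genotype never left, since the normal preference only applies to those that did.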